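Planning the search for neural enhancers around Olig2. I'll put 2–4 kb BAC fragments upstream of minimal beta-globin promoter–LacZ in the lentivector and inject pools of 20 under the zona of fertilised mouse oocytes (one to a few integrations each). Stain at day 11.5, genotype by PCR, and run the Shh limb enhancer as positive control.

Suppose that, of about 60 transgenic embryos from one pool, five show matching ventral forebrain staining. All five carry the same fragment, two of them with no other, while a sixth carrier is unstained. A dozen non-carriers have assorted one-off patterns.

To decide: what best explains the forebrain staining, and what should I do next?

A minimal promoter can pick up enhancers near its integration site, so position effects need weighing. They probably account for the dozen one-off patterns. However, each embryo has its own integrations, and five independent insertions are very unlikely to give the same forebrain pattern by chance. The distribution is also lopsided, with five of six carriers showing it and none of roughly 54 non-carriers. That is far too strong to arise just from having examined 20 fragments, and it argues against the vector itself driving the pattern.

The two embryos carrying only this fragment show that no other pool member is needed. One unstained carrier is unremarkable, since a silenced insertion or mosaicism would readily explain it.

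The ventral forebrain is a site of Olig2 expression at day 11.5, making Olig2 a sensible candidate target. The reporter establishes what the fragment can do, while identifying its native target takes a test at the locus.

The best explanation is that this fragment contains a ventral forebrain enhancer. Next, inject it alone to collect several more independent embryos, section them, and compare LacZ with Olig2 staining in the ganglionic eminences. Then narrow the active region with subfragments, guided by conservation, and delete that region from the mouse genome to see whether forebrain expression of Olig2 or neighbouring Olig1 falls.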